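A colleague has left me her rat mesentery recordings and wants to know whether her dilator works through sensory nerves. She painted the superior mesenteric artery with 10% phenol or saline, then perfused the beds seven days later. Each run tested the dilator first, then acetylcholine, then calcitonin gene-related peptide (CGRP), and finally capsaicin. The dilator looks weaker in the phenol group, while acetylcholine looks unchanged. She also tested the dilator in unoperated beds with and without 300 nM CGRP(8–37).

Seeing capsaicin beside an acetylcholine control makes me check the order. When capsaicin is given as an acute pretreatment, the CGRP it releases can suppress endothelial nitric oxide, with prostanoids keeping acetylcholine relaxation deceptively normal. But her capsaicin came last, after every other response had been recorded. It cannot have affected them, so I can analyse these data in the normal way.

I'll start by verifying denervation, which should remove capsaicin dilation and spare CGRP dilation. After checking that starting tone is comparable, I'll express each response to her dilator as a percentage of induced tone. Then I'll subtract the phenol mean from the sham mean and calculate a confidence interval, with one value per rat.

Phenol also injures sympathetic fibres, so I'll make the same comparison for the antagonist beds to see whether the sensory transmitter is involved. If both interventions reduce the response, I'll tell her that the data support a sensory nerve contribution through CGRP. I don't need to request any more experiments.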